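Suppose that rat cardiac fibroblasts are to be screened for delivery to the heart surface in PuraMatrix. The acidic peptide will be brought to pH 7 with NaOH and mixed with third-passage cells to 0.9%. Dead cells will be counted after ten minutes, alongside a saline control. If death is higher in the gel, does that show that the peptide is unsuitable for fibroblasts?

The comparison includes a corrective step that can itself restructure the material. When making a carrier gentler also makes it assemble early, cells encounter a different physical environment, and harm from the preparation can be mistaken for harm from the ingredient.

With mesenchymal stromal cells, NaOH-treated PuraMatrix increases death, probably through the compact aggregates that it forms. Fibroblasts may respond likewise, so a usable carrier could be wrongly discarded. Sonicating the aggregates rescues stromal cells, but the product fails to stay on a beating heart.

The result would thus count only against the neutralized preparation. Repeat without base, mixing peptide in about 10% sucrose equally with cells in Hanks' solution, to 0.8–1.0% final. Stromal cells tolerate the resulting pH 4–5 for an hour, but fibroblasts need their own test. Compare with saline at 10 and 60 minutes, and if survival matches, check one-hour retention on the heart.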